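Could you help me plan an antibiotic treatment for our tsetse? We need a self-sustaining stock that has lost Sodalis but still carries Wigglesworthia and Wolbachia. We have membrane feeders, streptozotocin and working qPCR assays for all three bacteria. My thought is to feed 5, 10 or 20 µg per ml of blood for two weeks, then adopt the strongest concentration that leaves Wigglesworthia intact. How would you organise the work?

Choose the dose by continued larval production. All three concentrations could pass your Wigglesworthia test, yet anything from 2.5 to 20 µg/ml withers the ovaries, probably through direct toxicity. You would get one larva per mother at best.

1. Supply 0.5 µg/ml in each meal, roughly every other day, from emergence through reproduction. Look for clearance in the progeny.
2. Mate females when they are three or four days old.
3. Record larvae per surviving female beside an untreated group for two cycles or more, since a first birth can precede sterility. If births cease, inspect the ovaries and quantify Wigglesworthia.
4. Save all pupae by cycle. Screen each cohort for Sodalis by qPCR and microaerophilic culture, including untreated positives. Compare the other symbionts per host genome with controls of equal age.
5. Breed cleared cohorts on plain blood, verify the next generation and retest fortnightly.

This dose is supported only in one G. morsitans morsitans colony on defibrinated horse blood. If your species or blood differs, pilot a narrow range around it.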